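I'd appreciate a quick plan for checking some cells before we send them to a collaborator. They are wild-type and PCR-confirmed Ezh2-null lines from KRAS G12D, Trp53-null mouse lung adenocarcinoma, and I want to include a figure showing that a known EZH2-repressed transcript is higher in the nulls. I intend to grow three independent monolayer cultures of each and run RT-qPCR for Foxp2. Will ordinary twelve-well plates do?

Yes, they will. Growth format becomes a problem when you use monolayers to discover what EZH2 represses in a tumor. Hox genes, for instance, go up in null monolayers of this cancer without doing so in tumoroids or tumors. Your readout is Foxp2, which Ezh2 deletion raises in all three, so plates show the response you want to illustrate.

Seed the two lines at the same density in their normal medium, and collect each of the three cultures at comparable confluence. Prepare DNase-treated RNA, make cDNA from equal inputs, and amplify Foxp2 alongside your usual reference gene and blanks.

For each culture, calculate ΔCt as the Foxp2 Ct minus the reference Ct. Subtract the mean wild-type ΔCt to obtain ΔΔCt, and plot 2^(−ΔΔCt) with one point per culture. You should see higher values in the null line, which you can read as the expected loss of repression.

Go ahead with the twelve-well plates, and send that Foxp2 plot with the cells.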